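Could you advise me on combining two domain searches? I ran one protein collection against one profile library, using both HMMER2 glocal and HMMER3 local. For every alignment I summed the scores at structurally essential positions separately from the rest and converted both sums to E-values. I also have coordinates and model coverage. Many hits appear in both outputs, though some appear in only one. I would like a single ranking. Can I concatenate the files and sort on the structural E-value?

Sorting that way would favor HMMER3's mistakes. After this rescoring, its wrong-superfamily hits generally carry smaller E-values than HMMER2's, and matching their pass rates can take a threshold two to three orders of magnitude tighter. Treat that gap as provisional and put each program on its own measured scale.

1. Search proteins of known superfamily against the whole library with your settings. A hit is negative if its model is outside the full set belonging to that superfamily.
2. Separately for each program, tabulate FPR(t), the fraction of reported negatives with fold-critical E ≤ t. Read off the two thresholds giving your chosen rate. This step matters most.
3. Before filtering your own hits, pair those to the same model that overlap by at least 90%.
4. Look up each hit's FPR on its program's curve. Rank by the mean of (1 − FPR) × model coverage across both programs, entering zero for a missing hit. Fragments will move down.
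5. Confirm error rates and sensitivity using superfamilies excluded from calibration.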